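A gel shift assay is meant to show whether a protein holds on to DNA. Add a small molecule, see more free DNA, and you infer that the protein has let go. But the molecule can also free DNA by preventing nonspecific clumping, so you overstate the loss of binding.

Seaweed chemists, meanwhile, precipitate an extract with calcium and weigh the pellet as alginate, a gelling polysaccharide. Other material comes down too, and after a mild extraction the weight can greatly exaggerate the yield. In both cases, one contributor gets the credit for several.

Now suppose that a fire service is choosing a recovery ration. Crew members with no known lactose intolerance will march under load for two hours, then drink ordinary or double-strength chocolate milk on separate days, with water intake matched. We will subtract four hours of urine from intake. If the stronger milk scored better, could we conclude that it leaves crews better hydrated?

Notice that the score is a remainder. A remainder absorbs everything you didn't measure, and so exaggerates the thing you named it after. Intake minus urine is our pellet, water in the body is our alginate, and stool water comes along uninvited. Like the added molecule, our treatment can change the unwanted contribution, so comparing conditions won't remove it. The service could buy a ration that merely sends water out by another exit.

We could therefore conclude only that it produces less urine. After hard exercise, concentrated milk drinks can be malabsorbed even without known lactose intolerance. Unabsorbed carbohydrate holds water in the bowel, and the extra stool can cancel or reverse the urine saving. Weigh every stool after each drink, count 75–90% as water, and subtract that along with urine, sweat and respiratory losses. Compare within each person, and if the winner changes across that range, report the ranking as unresolved.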